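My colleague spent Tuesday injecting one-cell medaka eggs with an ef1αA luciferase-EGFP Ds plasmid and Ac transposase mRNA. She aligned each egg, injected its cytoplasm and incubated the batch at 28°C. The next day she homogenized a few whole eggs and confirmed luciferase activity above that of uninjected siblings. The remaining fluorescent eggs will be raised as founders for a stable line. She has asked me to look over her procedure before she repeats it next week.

Injecting the cytoplasm is standard in medaka, and its weakness appears when the goal is maximum protein from whole eggs at one day. Such lysates include protein produced outside the embryo. For that purpose, an ef1αA Ds plasmid with Ac mRNA yields around three and a half times as much activity when placed in yolk, with somewhat fewer survivors. The benefit depends on the construct, as β-actin plasmid and capped mRNA roughly match ef1αA in the cell but gain little or nothing in yolk.

Her eggs, however, are going to become founders. The construct must reach cells that form the germline, and material deposited in medaka yolk enters the embryo poorly. Her lysate merely confirms that the construct works, so making it brighter would do nothing for transmission.

Her procedure is right and should be repeated unchanged. She should keep orienting the eggs and injecting the cell, raise healthy embryos with fluorescence in their own tissues, and cross the adults to wild-type fish. Fluorescent offspring will identify the founders that transmit the insert.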